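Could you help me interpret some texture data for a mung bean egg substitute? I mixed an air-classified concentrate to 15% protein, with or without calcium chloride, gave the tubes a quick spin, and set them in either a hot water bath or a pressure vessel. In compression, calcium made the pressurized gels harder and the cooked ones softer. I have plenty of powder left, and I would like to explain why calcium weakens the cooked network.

First find out whether it does, because hardness also responds to holes. Calcium can gel the raw mix just enough to hold air through a quick spin. Cooking merges those bubbles into voids, while pressure shrinks them.

Remake the treatments and check each raw mix on a rheometer. A loss modulus below the storage modulus, G′, warns of retained air. After setting, measure G′ at 1 rad/s within the linear strain range, using a roughened plate. Compress matching cores twice for hardness and cohesiveness (second force area divided by first), and photograph cut faces from every treatment.

The key comparison is hardness against G′, which voids generally disturb less. If hardness and cohesiveness drop while G′ holds and holes grow, suspect defects. If hardness and G′ both drop in gels without holes, a weaker network is plausible.

Coarse aggregation could also contribute, so try degassing before gently adding calcium, and see whether holes diminish and hardness returns. That control is unvalidated. Record pH and expelled liquid too, since calcium can change both.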